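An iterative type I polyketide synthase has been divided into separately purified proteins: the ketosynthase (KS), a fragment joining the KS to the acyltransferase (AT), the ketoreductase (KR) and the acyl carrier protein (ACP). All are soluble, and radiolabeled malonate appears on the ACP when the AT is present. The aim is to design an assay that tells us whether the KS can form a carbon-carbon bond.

Run *E. coli* holo-ACP beside the native carrier in the very first assay. This follows from what must happen for product to appear.

The carrier must be loaded, the KS must be primed and competent, the two must meet productively, and the KR must reduce what they make. Failure anywhere gives the same blank. Loading establishes only the first requirement, so a well-loaded excised ACP can yield nothing with an active KS, whatever its boundaries or reaction conditions. Separating these possibilities requires a different carrier, preferably a type II protein that evolved to find its partners untethered. That rationale is unproven and the rescue rests on one bird enzyme, but checking is cheap.

The remaining requirements dictate the procedure.

1. Only holo-ACP carries substrate, so confirm phosphopantetheinylation by mass spectrometry and equalize holo concentrations.
2. Both reactants must be in place, so verify KS priming and each carrier's loading, including a no-AT control. If necessary, supply active AT or make acetyl-ACP and malonyl-ACP from apo-ACP, acyl-CoAs and Sfp.
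3. Combine 100 µM ACP, 5 µM KS or KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH in 50 mM phosphate, pH 7.5, 1 mM DTT and 10% glycerol. Leave 50 µL at room temperature for three hours.
4. Product stays bound, so release it with 0.35 M KOH at 65 °C for 20 minutes. Acidify, extract with ethyl acetate, dry, silylate and match 3-hydroxybutyrate to a standard by GC-MS. Seek longer products too from nonreducing synthases.
5. Signal must come from this KS, so require suppression by KS omission, cerulenin and a catalytic cysteine-to-alanine mutation.

Product with only the bacterial carrier establishes a competent KS and implicates the excised ACP, without giving a native rate. Two blanks decide nothing. In that case, test the KR on each acetoacetyl-ACP, suspect the KS fragment, and try a tethered construct or the intact enzyme.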